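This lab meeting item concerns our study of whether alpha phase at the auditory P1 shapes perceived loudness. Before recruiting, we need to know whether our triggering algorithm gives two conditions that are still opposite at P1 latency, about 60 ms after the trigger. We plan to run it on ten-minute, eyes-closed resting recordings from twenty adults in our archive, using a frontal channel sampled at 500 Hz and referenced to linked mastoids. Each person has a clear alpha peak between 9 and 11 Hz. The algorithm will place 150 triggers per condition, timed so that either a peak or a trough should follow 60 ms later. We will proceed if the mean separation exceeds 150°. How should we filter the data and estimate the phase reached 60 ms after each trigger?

The natural choice is a zero-phase band-pass filter followed by a Hilbert transform, but such a filter mixes information from before and after each time point, so it is worth asking whether that could mislead you.

With real sounds, it could smear the evoked response into your phase estimate. Your archive contains no stimuli, so the later samples are simply the continuing alpha you want to measure. A causal filter would discard that information and add a frequency-dependent delay. Edge distortion is negligible if you filter all ten minutes together, and your clear alpha peaks make phase meaningful.

Differences in frequency should not defeat you either. A 1 Hz error over 60 ms gives 360 × 1 × 0.06 = 21.6° of drift, and it shifts both conditions in the same direction.

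One concern survives. The offline estimate includes the pre-trigger samples that the algorithm used, so filtered noise could make the two agree and flatter its accuracy. Your criterion would not reveal this, because two broad distributions can have means 180° apart while many individual trials miss their targets. That argues for a fairly wide band, which rings less, and for looking at the spread.

I would filter each continuous recording at 7–13 Hz with a linear-phase FIR about one second long, compensate for its delay, and discard triggers within two seconds of either end. Read the Hilbert phase 0.06 × 500 = 30 samples after each trigger. Take each person's circular mean for each condition, then apply your 150° criterion to the average of their angular separations.

As precautions, report each condition's resultant length alongside its mean, and run the whole pipeline on noise matched to each person's background spectrum without the alpha peak. The real recordings should cluster clearly more tightly than that noise.

I expect you to pass, and am fairly confident of it. The result will apply to ongoing eyes-closed alpha, since these recordings cannot show whether a sound itself shifts the phase.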